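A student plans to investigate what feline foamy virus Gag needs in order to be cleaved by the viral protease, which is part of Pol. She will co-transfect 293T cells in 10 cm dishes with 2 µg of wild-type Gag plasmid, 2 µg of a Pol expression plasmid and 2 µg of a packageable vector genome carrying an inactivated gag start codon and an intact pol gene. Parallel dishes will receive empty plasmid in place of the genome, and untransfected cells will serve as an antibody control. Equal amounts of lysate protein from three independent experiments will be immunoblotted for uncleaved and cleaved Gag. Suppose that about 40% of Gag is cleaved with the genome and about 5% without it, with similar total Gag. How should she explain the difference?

Let's start with what the genome adds. It supplies packageable RNA, but its intact pol gene can also supply more protease, because foamy viruses make Pol from a separate spliced message. Inactivating the gag start codon does not prevent that.

Could extra Pol account for the difference? If we treat cleavage as roughly first order, 5% and 40% correspond to cumulative cleavage exposures of about 0.05 and 0.5, so we need about ten times the activity. Both sets of dishes already receive 2 µg of a dedicated Pol plasmid. Adding 2 µg of genome, only some of whose transcripts are spliced for Pol, should at most roughly double the supply. That takes us from 5% to about 10%. Even if we let activity rise with the square of concentration, because the protease must dimerize, we reach only about 19%. Supply alone would need the genome to outproduce the expression plasmid at least twofold, and nearer ninefold on a linear response, which is unlikely with a working Pol construct.

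Now we can set that beside what the RNA does. Foamy virus Pol is not fused to Gag, so it has to be recruited into assembling capsids. Genomic RNA helps bring the two together and promotes dimerization of a protease that is otherwise largely monomeric. A few Pol molecules confined with hundreds of Gag molecules can achieve far more than a doubling of Pol dispersed through the cytoplasm. Similar total Gag also argues against a change in substrate supply.

We should therefore explain the result as efficient Gag cleavage depending on packageable genomic RNA, most likely through Pol recruitment and protease activation in capsids, with the 5% reflecting inefficient basal processing. Extra Pol may contribute a little. A Pol blot, or a genome with a stop codon early in pol, would measure that contribution, but the RNA explanation is the one she should give.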